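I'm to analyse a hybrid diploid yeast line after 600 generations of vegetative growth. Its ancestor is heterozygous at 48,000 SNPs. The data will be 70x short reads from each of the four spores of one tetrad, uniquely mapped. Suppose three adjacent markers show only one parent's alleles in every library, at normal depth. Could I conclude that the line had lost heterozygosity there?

Three markers out of thousands makes me pause, since treating every discrepancy as an event lets routine mistakes pile up. In daily images of developing cortex, a presynaptic spot that merely moves gets scored as one lost and another gained.

The yeast version is a short false tract, probably produced when mixed reads from a diploid are called homozygous. That requires a diploid genotype call, and I won't be making one. Each library is haploid. A site that was still heterozygous would segregate 2:2, or occasionally 3:1, so I'd see the other allele.

The supposed result is 4:0, which is just the evidence that confirms a short tract. I'd accept it and report a three-marker loss of heterozygosity.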